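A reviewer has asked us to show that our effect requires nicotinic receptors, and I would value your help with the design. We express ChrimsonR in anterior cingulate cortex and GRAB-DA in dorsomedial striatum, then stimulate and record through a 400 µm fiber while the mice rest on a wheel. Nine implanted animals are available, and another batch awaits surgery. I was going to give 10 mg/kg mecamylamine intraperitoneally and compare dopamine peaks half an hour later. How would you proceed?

Give the new batch optofluid cannulas and infuse mecamylamine into the spot you stimulate and record. These implants have a drug line as well as a fiber. Your existing nine are suitable only if you can add a route for infusion.

The injection you propose may leave your peaks essentially unchanged even if the receptors matter, handing the reviewer a false negative. That dose does knock down visually evoked dopamine substantially, but its success there doesn't carry over to optogenetic drive, for reasons that remain unsettled. More drug brings peripheral problems, and I wouldn't stake a revision on gentler stimulation.

Once the mice are ready, proceed as follows.

1. Fill a 10 µL gas-tight syringe with freshly made, filtered mecamylamine (2 µg/µL, sterile saline) and mount it on a pump.
2. Take a predrug recording of about 7.5 minutes. Every 30 seconds, give a single pulse or a 20 Hz train of three or ten, beginning with 625 nm, 5.5 mW and 10 ms per pulse.
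3. Infuse for about 10 minutes at 0.06 µL/min, then rerun that recording.
4. Schedule an identical vehicle session for every mouse, counterbalanced across days, so you can separate drug action from rundown and fluid delivery.
5. Extract the maximum within two seconds of stimulation. If you use z-scores, scale the two recordings with a shared mean and standard deviation.
6. Report 100 × postdrug peak / predrug peak against each animal's vehicle value, separately for one, three and ten pulses.

Look for a fall of roughly 60% at every pulse number. These settings have had little testing, so allow time to adjust them. A surviving component might reflect unblocked receptors, collaterals to the midbrain or muscarinic action.

Your reviewer may also point out that a 10 mM infusate can block NMDA receptors. That has not been ruled out, so measure whether evoked acetylcholine or interneuron calcium holds up under the same infusion.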